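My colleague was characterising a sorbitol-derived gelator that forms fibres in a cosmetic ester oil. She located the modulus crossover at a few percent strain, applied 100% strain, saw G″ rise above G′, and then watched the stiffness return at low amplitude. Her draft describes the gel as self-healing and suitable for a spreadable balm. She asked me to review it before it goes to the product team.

A fibrillar gel can flow without its network being destroyed. Even at fifty times the crossover strain, enough structure may survive for nearly complete healing, while several hundred percent can leave only a small fraction of the stiffness. The draft therefore supports recovery from mild deformation, but spreading a balm is much harsher.

I recommend taking a fresh sample from 100% to 700% in increments of 100%, with 3 minutes at each level followed by 30 minutes at a linear probe strain. Express every recovered G′ as a percentage of the initial baseline.

To separate amplitude from accumulated damage, follow with fresh loadings at 100%, 700% and any strain that roughly halved recovery. Give each three cycles of 10 minutes of shear and 50 minutes of rest, using the same probe. Inspect the rim and verify low values with roughened plates.

The balm claim should rest mainly on the severe result, with both extremes reported. Support for this behaviour comes from few gels, so hers may still pass.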